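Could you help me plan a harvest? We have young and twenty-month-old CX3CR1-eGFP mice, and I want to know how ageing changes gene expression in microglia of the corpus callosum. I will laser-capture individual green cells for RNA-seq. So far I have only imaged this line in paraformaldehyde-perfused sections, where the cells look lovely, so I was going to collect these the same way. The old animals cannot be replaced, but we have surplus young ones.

Your reads will originate from the minute amount of RNA in a few hundred cells, each recognized on a dry slide. Even moderate fixation reduces that RNA's quantity and quality, yet simply freezing fresh brains usually makes the cells hard to find. Replace the paraformaldehyde with sucrose, which keeps bright eGFP cells identifiable through dehydration.

1. Clear the blood with 20 ml of phosphate-buffered saline (PBS), follow with 20 ml of 20% sucrose in PBS, and keep the brain overnight at 4 °C in 30% sucrose in PBS. This is the essential change.
2. Freeze in isopentane at −40 °C and store at −80 °C.
3. Within two days of cutting 8-µm sections, take them from the freezer through 70%, 95%, 100% and 100% ethanol, a minute apiece, then xylene twice for five minutes.
4. Dry under vacuum for an hour or more, and finish capturing within the next three hours. Pool roughly 400 cells per sample.

This rests on one laboratory's experience, so rehearse on a surplus mouse. Look for clear cells after drying and an RNA integrity number above 8 in the uncaptured tissue.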